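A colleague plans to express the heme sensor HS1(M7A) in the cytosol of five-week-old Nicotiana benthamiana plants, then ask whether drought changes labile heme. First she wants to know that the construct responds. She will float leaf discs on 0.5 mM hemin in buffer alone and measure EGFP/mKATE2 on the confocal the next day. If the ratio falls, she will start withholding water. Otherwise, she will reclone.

This plan could discard a good construct. In these discs, 0.5 mM hemin without surfactant produces no detectable HS1(M7A) response, even in the cytosol. Results vary between labs, so she should test hemin in her plants, but it should not decide whether she reclones.

The essential change is to add 5-aminolevulinic acid (ALA), which the leaf converts into heme. That heme quenches EGFP while sparing mKATE2, lowering the ratio.

She should keep age-matched discs dark for 24 hours in 1 mM ALA in 20 mM Tris, pH 7.4, in 0.5 mM hemin, or in each vehicle alone. A further set needs only a brief hemin dip, because surface hemin absorbs light. All should be rinsed and imaged away from the cut edges. To confirm that the ratio can also rise, she can inhibit ALA synthesis with 250 µM gabaculine in PBS for 24 hours, against a PBS control.

Hemin stays only if it reproducibly lowers the ratio below both vehicle and dip. If neither hemin nor ALA works, she should troubleshoot the assay. If only ALA does, she should adopt ALA and gabaculine and start the drought experiment.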